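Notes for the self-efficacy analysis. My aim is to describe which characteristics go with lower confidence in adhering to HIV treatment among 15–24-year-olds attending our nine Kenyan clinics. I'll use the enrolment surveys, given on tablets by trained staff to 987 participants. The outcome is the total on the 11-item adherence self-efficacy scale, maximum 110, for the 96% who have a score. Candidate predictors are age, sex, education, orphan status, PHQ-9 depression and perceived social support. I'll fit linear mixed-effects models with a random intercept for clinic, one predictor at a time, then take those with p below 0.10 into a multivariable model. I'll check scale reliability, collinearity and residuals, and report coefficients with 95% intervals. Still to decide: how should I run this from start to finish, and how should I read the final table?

The analysis compares scored participants with one another, so the first question is whether excluding about 40 unscored people distorts those comparisons. They might well be younger or more depressed. Yet even if their confidence were a full standard deviation lower, the overall mean would move by only about 0.04 standard deviations. Coefficients would shift materially only if omissions were concentrated in a small subgroup and related to confidence beyond the modelled predictors. That is unlikely to alter the main findings.

Reporting differences may not cancel as neatly. Staff-administered questions encourage confident answers, so scores may bunch near 110, while low mood can darken ratings of both support and confidence. The clinic intercept absorbs shifts shared within a site, but not these individual tendencies. Bunching would tend to compress differences, and shared reporting could enlarge them somewhat. Neither defeats a description of reported confidence, and with about 950 people, inference about mean differences tolerates considerable skew.

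The plan can therefore run as proposed. It should begin by fixing the scoring rules, checking reliability, plotting totals and comparing scored with unscored participants, while counting any further losses from missing predictors. The single-predictor models come next, followed by the multivariable model using the 0.10 threshold, with attention to overlap between age and education. A model containing all six predictors will show whether screening mattered. If residuals reveal a marked ceiling or unequal variance, bootstrapping participants within clinics and fitting a censored model provide suitable checks.

In the final table, each coefficient is the mean difference in points on the 110-point scale, per unit or against the reference category, with the other predictors and clinic accounted for. Negative values indicate lower confidence, most plausibly with greater depression and weaker support. These are cross-sectional associations among attendees at these nine clinics, and they do not establish causes or actual adherence.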